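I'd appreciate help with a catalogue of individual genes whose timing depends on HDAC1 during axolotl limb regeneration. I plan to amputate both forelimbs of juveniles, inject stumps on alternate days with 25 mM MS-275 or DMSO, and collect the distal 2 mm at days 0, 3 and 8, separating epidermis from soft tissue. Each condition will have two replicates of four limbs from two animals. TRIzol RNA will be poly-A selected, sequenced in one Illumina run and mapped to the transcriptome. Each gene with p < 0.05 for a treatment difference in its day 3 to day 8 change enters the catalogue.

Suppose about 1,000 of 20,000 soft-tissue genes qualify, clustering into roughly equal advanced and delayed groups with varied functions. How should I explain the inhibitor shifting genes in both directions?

The first thing to establish is what this analysis would return if MS-275 had no effect on timing. Testing 20,000 genes at p < 0.05 gives about 1,000 false positives with a well-calibrated test, which is the whole of the proposed catalogue. Chance deviations fall about equally in both directions and across varied functions, and clustering genes selected for those deviations will sort them into tidy advanced and delayed groups.

Comparing the day 3 to day 8 change between treatments cancels constant offsets, and a single sequencing run limits batch effects. Sampling error does not cancel, however. Each time point and treatment uses different animals and dissections, so the variances of four means add, each based on only two pools. Real effects may be present, particularly if the test is conservative, but the list would need to be several times longer for the count alone to suggest that most entries were real.

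Tissue composition may not cancel either. If the inhibitor stalls blastema growth, the distal 2 mm will contain more mature stump tissue than the control does by day 8. That could produce substantial differences without altered timing in any cell type, and would matter for genes that survive correction.

There is therefore no bidirectional shift to explain yet, because the result matches what noise would produce. The next step is to fit the treatment-by-time interaction with a count model that shares variance information across genes, inspect the p-value histogram for an excess near zero, and control the false discovery rate. Few genes, possibly none, are likely to survive, which would not show that HDAC1 is irrelevant. A reliable catalogue needs more independent pools, additional time points to distinguish timing from amplitude, and an HDAC1-specific perturbation, since MS-275 also inhibits other class I HDACs.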